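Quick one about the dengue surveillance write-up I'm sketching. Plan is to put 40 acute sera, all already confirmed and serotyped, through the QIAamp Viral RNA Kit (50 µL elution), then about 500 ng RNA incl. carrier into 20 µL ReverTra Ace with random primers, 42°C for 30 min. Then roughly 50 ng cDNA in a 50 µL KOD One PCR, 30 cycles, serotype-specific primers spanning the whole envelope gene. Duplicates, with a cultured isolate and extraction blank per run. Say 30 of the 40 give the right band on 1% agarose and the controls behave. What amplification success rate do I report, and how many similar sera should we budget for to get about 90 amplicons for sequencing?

Ten missing bands could in principle reflect serum inhibitors, which your cultured isolate would not reveal. However, the silica column and washes remove these well, and only a small part of the eluate reaches the PCR. Inhibition would have to be strong in several extracts to move your rate appreciably, which is unlikely with ordinary serum and a proper drying spin. It would also affect the explanation for the failures more than your budget, since the next sera will go through the same workflow.

Template quantity is a likelier limit, because most of the measured RNA is carrier. With the standard carrier dose, 500 ng is roughly a tenth of the eluate, and taking a tenth of the reverse transcription puts about 1% of the extract into the PCR. From 140 µL of serum at a million genomes per mL, that is roughly 1,400 genome equivalents before losses. Many acute sera exceed that titre, but late or degraded samples may not give a visible product of 1.5 kb or more in 30 cycles. This fits 30 successes out of 40 and is already included in your observed rate.

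Report 75% amplification success (30/40; Wilson 95% confidence interval about 60–86%), described as whole envelope gene amplification from confirmed positive acute sera with this protocol. State whether one or both duplicates had to be positive, and give the counts by serotype. For about 90 amplicons, budget 120 similar sera. That gives 90 on average, so if 90 is a firm minimum, have up to 150 available, which gives the same expected yield at the lower confidence limit. If the 30 amplicons from this first set count towards the total, you need about 80 more sera, or 100 with that margin.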